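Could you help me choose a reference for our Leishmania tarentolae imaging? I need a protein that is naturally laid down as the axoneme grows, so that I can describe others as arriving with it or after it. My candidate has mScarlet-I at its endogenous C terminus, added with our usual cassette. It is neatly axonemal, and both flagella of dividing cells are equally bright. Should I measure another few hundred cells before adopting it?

Put that effort into a second cell line. Your images show that the fusion can enter a growing axoneme, but further images cannot tell you when the untagged protein does so.

In Trypanosoma brucei, a C-terminal tag can make a late arrival appear evenly shared between flagella while leaving it properly axonemal. Losing the regulatory 3′ UTR is one possible reason, and disrupted protein contacts are another. This is known from just one complex and does not always carry over to Leishmania, so your candidate may well pass.

Put mScarlet-I on the N terminus, leaving the native 3′ UTR intact. In dividing cells from each line, measure intensity per unit length above background, divide the shorter, new flagellum's value by the old one's, and plot the result against new flagellum length. Disregard cells where both signals are barely detectable.

Adopt the reference if both plots stay near one. If only the N-terminal plot falls well below one, suspect late addition and check untagged cells with an antibody, since either fusion could be misbehaving.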